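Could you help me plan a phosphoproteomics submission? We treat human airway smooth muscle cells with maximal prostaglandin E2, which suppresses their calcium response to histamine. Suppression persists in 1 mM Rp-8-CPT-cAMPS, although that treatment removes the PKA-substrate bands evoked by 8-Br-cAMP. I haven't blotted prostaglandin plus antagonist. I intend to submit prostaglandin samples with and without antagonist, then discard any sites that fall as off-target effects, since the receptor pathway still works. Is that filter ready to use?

Your only evidence that the receptor pathway resists inhibition is a functional response at maximal agonist. Calcium suppression may need just one small, saturated PKA pool, whereas a lysate contains many pools. Expect receptor-evoked phosphorylation to fall partly, so your filter would discard real PKA targets.

Before submitting, do the following.

1. Collect matched prostaglandin curves for cAMP, phosphorylation and calcium suppression to judge each readout's reserve.
2. Blot basal, prostaglandin and analog samples with and without antagonist, choosing stimulus doses that give similar phosphorylation. Calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without it).
3. Repeat with expressed PKI, the PKA inhibitor peptide, and an inactive control, confirming by blot that PKI works.
4. Run the full calcium curve with antagonist. It may shift a few-fold while keeping its maximum.

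Then include the PKI pair in your submission, and retain sites reduced by both inhibitors as candidates for PKA dependence. The expectation of partial loss rests on limited evidence from one cell type, so let your pilot blot establish its size.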